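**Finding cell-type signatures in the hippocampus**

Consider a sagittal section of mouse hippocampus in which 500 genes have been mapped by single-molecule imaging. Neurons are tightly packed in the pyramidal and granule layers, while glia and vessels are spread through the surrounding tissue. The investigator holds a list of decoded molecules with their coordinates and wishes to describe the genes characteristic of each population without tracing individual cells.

Sum the molecules into squares, initially 40 µm wide, and apply independent component analysis. Squares this large mix cells, but the analysis separates overlapping signals and can still recover dispersed glia as sets of markers. Shrinking the squares to one cell diameter leaves so few molecules that many components may represent only one gene.

Locate that failure point for each tissue and panel. Prepare grids at 10, 20, 30, 40, 60 and 90 µm, omitting squares with under five molecules. Normalize all genes by sctransform and compute roughly 100 FastICA components. Turn each so its most extreme weight is positive, and retain it if kurtosis exceeds 3. Count its contributors, the genes whose loadings fall at least three standard deviations from its mean.

Plot the proportions of components having one contributor and at most three. Select a width well above their abrupt increase that still resolves the layers of interest. Do not select by highest kurtosis, which rewards small squares even as meaning is lost. Finally, verify that astrocyte, microglial and endothelial components each carry several appropriate markers.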